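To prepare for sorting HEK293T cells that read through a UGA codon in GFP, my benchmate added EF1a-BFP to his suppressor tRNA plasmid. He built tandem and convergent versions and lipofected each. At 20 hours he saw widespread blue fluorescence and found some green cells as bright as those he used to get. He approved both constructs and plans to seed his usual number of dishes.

His inspection missed the quantity that determines sorting yield, which is the green share of all live cells. Strong Pol II transcription on a tRNA plasmid can push that share down to a percent or two in either layout, leaving blue fluorescence and green intensity looking fine. I would move BFP to a separate plasmid and count green cells against the original construct, especially as the evidence covers just one cell line. If he keeps the combined version, he should provisionally budget for tenfold fewer positives, then harvest the desired events divided by the product of measured positive fraction and recovery.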